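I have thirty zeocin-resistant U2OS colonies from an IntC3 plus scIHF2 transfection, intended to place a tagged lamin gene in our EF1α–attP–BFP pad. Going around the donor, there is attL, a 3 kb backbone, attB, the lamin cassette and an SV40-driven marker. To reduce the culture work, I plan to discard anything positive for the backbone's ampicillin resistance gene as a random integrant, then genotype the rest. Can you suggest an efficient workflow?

Skip the ampicillin cull, because it would probably eliminate your targeted clones. Given both donor sites, IntC3 favors attL over attP's usual partner, attB, and does not generally drop the backbone beforehand.

Linearize your map at attL. The predicted locus is EF1α, attP, backbone, unreacted attB, lamin, marker, attL, BFP.

Then set up four short junction reactions per colony. Reaction A spans EF1α to backbone, B spans marker to BFP, C spans EF1α to the lamin cassette, and D spans backbone to BFP. A with B indicates the expected attL insertion. C with D indicates the whole plasmid entering through attB, while C with B indicates a backbone-free circle. Run all four, since the preference rests on limited evidence and may differ at your locus.

Subclone colonies with a matching pair and sequence both products. Follow with internal PCRs and a copy-number Southern using a fragment that includes flanking DNA. If the final line must lack backbone, that will take a separately designed and verified excision, for example with Flp.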